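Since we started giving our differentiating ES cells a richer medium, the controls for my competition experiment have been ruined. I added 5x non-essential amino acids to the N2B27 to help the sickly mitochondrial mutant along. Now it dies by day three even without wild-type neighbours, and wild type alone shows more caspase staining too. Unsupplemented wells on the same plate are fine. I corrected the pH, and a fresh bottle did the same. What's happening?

The amino acid excess itself is the likeliest cause, since correcting the pH and changing bottles didn't help.

My first suspect is proline, which can dampen the ATF4 stress response that mitochondrial mutants often rely on. An extra 0.5 mM can trigger apoptosis without competitors, even in wild type. This may not hold in every lab, so check it as below. Next is glutamate, which blocks cystine uptake and depletes glutathione. Osmolality is less likely, unless neutralising took a lot of alkali.

Return to plain N2B27 for the competition experiment, keeping its normal proline, which elimination seems to need. Alongside it, test both monocultures with 1x, 2x and 5x mix, and each of the seven amino acids alone at 0.5 mM, matching your 5x dose. Death and falling ATF4 with proline would support the first explanation, while rescue by 1 mM N-acetylcysteine would favour the second.

If the mutant still needs help, try 50 µg/ml uridine and 1 mM pyruvate in all conditions, checking that competition persists.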